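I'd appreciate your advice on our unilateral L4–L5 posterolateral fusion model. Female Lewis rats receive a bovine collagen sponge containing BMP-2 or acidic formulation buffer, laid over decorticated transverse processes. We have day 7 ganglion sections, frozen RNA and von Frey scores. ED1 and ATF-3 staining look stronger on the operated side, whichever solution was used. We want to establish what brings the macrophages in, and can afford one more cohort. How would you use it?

Every operated ganglion in your collection has been near a collagen sponge, and a sponge holding only buffer can recruit macrophages to ganglia and nerves that it probably does not touch. Your ATF-3 signal makes surgical trauma look responsible, but the operation by itself can evoke that signal just as strongly with fewer macrophages following.

Spend the cohort on three concurrent arms: decortication with no implant, buffer sponge, and BMP-2 sponge. The first is the one to protect if money runs short. Keep retraction and bone preparation the same throughout. The contralateral side supplies a baseline only, because it was never exposed.

Take animals at roughly 1, 3 and 7 days, to catch early ATF-3, any drug-driven transcript peak and the later infiltrate. Section the spinal nerve as well as the ganglion, and express ED1-positive cells per unit area. Do not substitute CD68 from bulk RNA, which can be equivocal when counts are clear.

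For each outcome, work out:

Surgery = no implant − baseline
Implant = buffer sponge − no implant
Added BMP-2 = BMP-2 sponge − buffer sponge

Look hardest at the middle line. If it is near zero for ATF-3 and positive for ED1, trauma alone does not account for the macrophages. Then examine your von Frey scores and inflammatory transcripts. Cells that appear after sensitivity has eased, without an inflammatory expression pattern, may be involved in resorption or healing.

The evidence here is slim and product-specific, so rely on your own estimate, and do not extend it to interbody implants. Your implant term includes the acidic buffer unless you add saline sponges. Claiming an interaction would additionally need BMP-2 without collagen.

Should you publish before then, report a rise in both implanted groups with no detectable BMP-2 increment, and identify the buffered sponge as a probable contributor that remains confounded with surgery.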